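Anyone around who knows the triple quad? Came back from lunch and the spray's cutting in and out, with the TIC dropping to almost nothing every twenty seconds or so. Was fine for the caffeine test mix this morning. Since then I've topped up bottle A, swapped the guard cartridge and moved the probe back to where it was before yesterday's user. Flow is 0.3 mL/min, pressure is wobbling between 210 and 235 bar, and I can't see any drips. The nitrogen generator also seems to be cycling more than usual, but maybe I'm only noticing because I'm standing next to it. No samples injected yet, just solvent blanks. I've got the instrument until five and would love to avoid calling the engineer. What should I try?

It's most likely air in pump A from topping up the bottle. The pressure wobble points to uneven flow, which would also explain the spray dropping out.

Divert to waste, check that the inlet filter is submerged and the cap can vent, then open the purge valve and purge A at 3 to 5 mL/min for five minutes, or use the prime routine. Do B too, then equilibrate at 0.3 mL/min for ten minutes. Pressure should settle to within a few bar.

If it still wobbles, remake the guard connections with the flow off and check them under pressure with a dry tissue, since small leaks needn't drip. Flush the guard to waste with the column disconnected, then try bypassing it. Ripple that persists on A alone suggests a sticky check valve, so purge with water, isopropanol and water again, with the column off.

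If pressure steadies but the spray doesn't, return the probe to this morning's position, which you know worked. Then watch the nitrogen pressure, and if it dips with each dropout, check the gas connections or use a backup supply. Syringe infusion of caffeine will separate the two sides, as a steady signal points back to the LC.

Rerun the test mix before starting samples. You should only need the engineer if the pump or gas pressure still won't hold.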